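Protease gels are supposed to tell us whether a protein has been cut. Yet when the enzyme SPRTN shaves a small peptide from histone H1, the remainder can migrate with uncut H1 and still bind most antibodies to it. The reaction goes unnoticed unless you follow the tip that was removed.

Reverse-transcription PCR has a similar weakness in checking knockouts. Genomes carry reinserted copies of spliced messages, and a transcribed copy can give the same-sized product as the missing gene. A diagnostic restriction cut separates them. In each assay, size lumps together things that another property would distinguish.

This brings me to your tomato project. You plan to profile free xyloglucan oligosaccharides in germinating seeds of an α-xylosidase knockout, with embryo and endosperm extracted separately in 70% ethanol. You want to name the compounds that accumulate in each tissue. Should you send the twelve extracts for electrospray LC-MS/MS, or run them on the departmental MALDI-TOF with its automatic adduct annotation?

The software would name compounds by size too. Seeing the heptasaccharide's sodium adduct at m/z 1085, it would call 1101 potassium. But an oxidized sugar carrying sodium falls just 0.02 Da from that position. Like shaved H1, it would pass as unchanged material, and like the gene copy, it would lend its signal to the wrong source. You would list one compound where there were two.

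Germinating Arabidopsis seeds lacking this enzyme can hold plenty of the oxidized form. Whether tomato does is an open question, so send the extracts away. You need no label or restriction enzyme, since high-resolution negative mode removes the metal ambiguity. Ask explicitly for every expected deprotonated ion and its partner 15.995 Da higher, starting with 1061.341 and 1077.336. Have each heavier ion fragmented, and assign reducing-end oxidation where the usual 120 Da cross-ring loss becomes 136 Da. Keep any assignment without usable fragments tentative.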